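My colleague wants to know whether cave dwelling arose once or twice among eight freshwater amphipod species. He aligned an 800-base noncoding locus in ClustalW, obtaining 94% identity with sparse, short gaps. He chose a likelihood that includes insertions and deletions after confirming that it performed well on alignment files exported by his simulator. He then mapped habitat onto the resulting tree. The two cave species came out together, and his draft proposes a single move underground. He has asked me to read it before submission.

The single origin depends on one grouping, so the analysis should be chosen for topological accuracy. His software check does not establish that accuracy, because the simulator supplied perfect columns and the amphipod alignment was estimated.

ClustalW tends to produce overly compact alignments in which unrelated residues share a position. An indel model that assumes homology and permits at most one insertion per column must give those positions incorrect histories. At about 94% identity, a worthwhile advantage can become a deficit of a few percent, with almost no change in identity or gap content to warn him.

I recommend these revisions.

1. Rebuild the tree with gaps as missing data, make that the default, and map habitat again. If the cave species separate, report that the number of origins depends on gap treatment.
2. Measure the gap lengths. Runs of about three bases can remove most of the model's benefit through overcounting, and a long tail can reverse it.
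3. Repeat the simulations with those lengths, this time stripping out gaps and applying his own ClustalW settings. This is the main repair to his check. Match the amphipods' identity and gap content after alignment, since compression can hide gaps.
4. Apply both treatments to the perfect and the estimated alignments, recording how often each recovers the generating topology.
5. Compute 100 × (indel − missing) / max(indel, missing) for each alignment type, and bootstrap the simulated trees. Let the estimated alignments determine the choice.
6. If his habitat reconstruction uses branch lengths, also compare branch score distances after scaling each tree to a mean branch length of one. Modeling indels can win on this score while losing on topology.

The expected difference is small and has little support beyond one aligner and one single-residue model. His grouping may be correct, but disagreement between treatments would call for more loci before claiming one colonization.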